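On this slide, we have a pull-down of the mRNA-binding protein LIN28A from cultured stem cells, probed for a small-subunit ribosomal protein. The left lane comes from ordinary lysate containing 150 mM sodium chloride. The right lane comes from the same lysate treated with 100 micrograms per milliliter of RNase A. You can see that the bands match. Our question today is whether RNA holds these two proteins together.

You cannot tell yet. Some messenger particles seem so tightly packed that the enzyme never reaches their RNA. We don't know how common that is, so test it. Digest at 450 and 600 millimolar salt as well, with a no-enzyme control at every concentration. Then compare partner per bait within each pair. If RNase now releases a partner that the control keeps, you have uncovered a protected RNA bridge. If salt alone removes it, you cannot classify it there. Only persistence across the series suggests a link through protein.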